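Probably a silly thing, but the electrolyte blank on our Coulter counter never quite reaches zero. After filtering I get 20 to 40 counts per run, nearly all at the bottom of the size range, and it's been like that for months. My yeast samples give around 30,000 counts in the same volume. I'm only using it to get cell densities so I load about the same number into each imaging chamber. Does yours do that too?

That's normal for a Coulter counter, and yours is a good blank. A few counts at the bottom of the range come from electrical noise, tiny bubbles and fine particles, so even freshly filtered electrolyte rarely reads zero. At 20 to 40 against 30,000, the background is about 0.1%, smaller than both your pipetting error and the random counting variation of roughly 170 per run. You don't need to subtract it or clean anything extra.

Just keep running a blank at the start of each session. If it ever climbs into the hundreds or shows a peak at yeast size, flush the aperture and use a clean cup with freshly filtered electrolyte.

For even chamber loading, what helps most is mixing the culture just before both counting and loading, since yeast settle quickly. Otherwise, carry on as you are.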